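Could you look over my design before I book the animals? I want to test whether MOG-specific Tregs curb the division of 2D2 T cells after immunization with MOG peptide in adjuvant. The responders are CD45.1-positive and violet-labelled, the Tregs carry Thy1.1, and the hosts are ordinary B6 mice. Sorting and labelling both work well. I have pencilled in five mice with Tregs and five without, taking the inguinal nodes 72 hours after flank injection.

Your most useful change is to add days and organs. Tregs that recognize the antigen seem to keep divided responders in the node, while those in controls disperse. At 72 hours you could find more responders and more dilution with Tregs, even if they are suppressing well. Here is what I would do.

1. **Find the window.** Pilot 2D2 cells alone, covering their first divisions, their appearance in the spleen and their decline in the node.
2. **Book consecutive harvests.** Plan on days 3, 4 and 5, shifted as the pilot dictates. Three to five mice per arm per day means at least 18 to 30 animals.
3. **Count throughout the mouse.** Take inguinal nodes, spleen, a non-draining node and, if feasible, the injection site and spinal cord. The cord may contain few responders this early. Record absolute numbers of CD45.1-positive, Thy1.1-negative CD4 cells.
4. **Fit the dye by day and site.** For Nᵢ cells in generation i, use the expansion index ΣNᵢ/Σ(Nᵢ/2ⁱ), skipping samples with too few undivided or divided cells. No index recovers departed cells, and beyond roughly nine divisions the dye will conceal differences.
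5. **Check other causes of low counts.** Include Annexin V and viability for death, plus CXCR3 for homing of the Th1 component.
6. **Interpret everything side by side.** Conclude that division is reduced if dilution and counts are lower across sites while apoptosis is unchanged. Suspect retention if divided cells are plentiful in the node but scarce elsewhere, especially if node counts climb with Tregs as they drop in controls.
7. **Test that interpretation.** Put two further arms, with and without Tregs, on daily FTY720 from just before immunization. Once you confirm that divided responders are nearly missing from the spleen, egress cannot readily explain a persisting deficit.

The retention idea rests on cell distributions in a single infection model, and that paired drug check is reasoned but unvalidated. Adjuvant may change both timing and effect size, so keep the pilot.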